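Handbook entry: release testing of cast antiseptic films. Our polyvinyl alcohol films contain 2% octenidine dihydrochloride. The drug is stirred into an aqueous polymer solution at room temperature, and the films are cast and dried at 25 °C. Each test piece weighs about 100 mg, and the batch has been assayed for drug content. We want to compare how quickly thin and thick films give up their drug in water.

Melt processing near 220 °C can leave octenidine poorly soluble in water, in which case a release test needs a medium chosen for the heated drug, usually starting with a surfactant. These films were dried at 25 °C and their drug was never heated. The purchased salt's solubility applies, so use water as planned.

1. Weigh each piece and immerse it in 20 mL of water. Complete release gives about 0.1 mg/mL, comfortably below saturation.
2. Shake at 37 °C and 100 rpm, so that both thicknesses experience the same mixing.
3. Take 1 mL samples, closely spaced at first because these films hydrate quickly. Replace each with warm water to hold the volume constant.
4. Read at 280 nm against aqueous standards. Subtract a drug-free film blank to remove polymer background.
5. Calculate the released fraction as (CₙV + vΣCᵢ)/M. Here Cₙ is the latest concentration, V is 20 mL, v is 1 mL and M is the drug content. Summing the earlier concentrations accounts for drug already withdrawn.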